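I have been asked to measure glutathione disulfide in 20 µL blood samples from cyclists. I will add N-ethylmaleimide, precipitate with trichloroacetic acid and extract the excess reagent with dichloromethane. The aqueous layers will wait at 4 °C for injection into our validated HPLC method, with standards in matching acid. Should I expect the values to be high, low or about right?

These extracts will reach the measurement carrying traces of a reagent that the standards never met. Such leftovers can depress a signal, as an elution buffer reportedly does when too much accompanies DNA into a Nanopore library reaction.

But a leftover needs a susceptible step to act on. In glutathione reductase cycling, that step is the enzyme reaction. Dichloromethane extraction halves its rate, probably through dissolved solvent, which is why three five-volume octanol extractions are preferable when the reaction contains much extract.

My measurement is a chromatographic peak. There is no reductase anywhere in the procedure, so its inhibition cannot lower my values. I expect them to be about right, and I will extract with dichloromethane and inject as the method specifies.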